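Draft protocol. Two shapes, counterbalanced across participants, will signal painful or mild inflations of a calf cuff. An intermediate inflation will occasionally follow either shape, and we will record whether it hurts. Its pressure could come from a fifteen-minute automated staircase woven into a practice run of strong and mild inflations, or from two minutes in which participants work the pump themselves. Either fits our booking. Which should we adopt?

Comments. One shape might look more threatening than the other, but counterbalancing deals with that. The more consequential point is that the quick option measures sensitivity while the person is in command, although the experiment never leaves them in command. Choosing and anticipating a stimulus probably makes it gentler, and painful trials in between may make people more sensitive. A self-pumped threshold could therefore be above threshold in the task. Both shapes would then attract mostly painful reports, leaving less room to see learning.

I favour the staircase, because its circumstances are closer to the test. With electrical pulses, self-adjustment can overshoot by more than a below-threshold target and a cut from five pulses to three will offset, and doing it again between blocks doesn't remove the bias. This is only a suspicion for cuffs, and the staircase also needs verifying.

1. Run the staircase with unpredictable inflations among the strong and mild ones, using a neutral shape.
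2. Pilot the resulting pressure in the actual task, keeping it the same for both shapes.
3. Look for about 50% painful across shapes. If the figure is much higher, lower the pressure and repeat.
4. Recheck between blocks, following ratings as well as pressure, since a higher setting need not mean less pain.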